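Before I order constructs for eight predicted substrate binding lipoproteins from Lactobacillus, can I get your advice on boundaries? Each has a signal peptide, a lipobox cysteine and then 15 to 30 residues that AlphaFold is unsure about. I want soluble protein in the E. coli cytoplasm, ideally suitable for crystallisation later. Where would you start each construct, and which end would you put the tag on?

I'd remove the signal peptide, lipobox cysteine and uncertain linker, starting each construct two or three residues before AlphaFold's pLDDT rises consistently above 70. That stretch is usually just a flexible tether, which can hinder crystallisation. Check against a homologous structure so that you don't clip the first strand, and keep the native C-terminus unless it also looks disordered.

Put a TEV-cleavable His6 tag on the N-terminus, where cleavage leaves only one extra residue. Add two glycines or serines after the site if the fold starts abruptly, so that the protease can reach it.

Where the boundary is ambiguous, order the version starting just after the cysteine, since you can shorten it by PCR. Express at 18 °C overnight, and try a cleavable MBP fusion for any that are insoluble.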